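Neutron scattering is used to measure how much interface separates oil from water in a microemulsion. The standard fit treats the boundary as one blurred step. Sugar surfactants probably add a further layer, and the fit can look good while returning too much area.

Magnetic resonance spectroscopy measures the brain chemical GABA by fitting a library of signal shapes. When the library lacks macromolecules, the GABA shape can widen, probably claiming their signal, and leave little residual. In each case, something missing from the model appears to be credited to the quantity being measured.

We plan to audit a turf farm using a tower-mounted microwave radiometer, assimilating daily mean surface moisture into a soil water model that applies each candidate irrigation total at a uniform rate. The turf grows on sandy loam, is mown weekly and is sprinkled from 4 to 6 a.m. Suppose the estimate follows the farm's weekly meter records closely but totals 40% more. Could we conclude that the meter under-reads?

This model also has a preset structure. Uniform delivery corresponds to the single step or the incomplete library, and the irrigation total, like area or GABA, takes up what is left unexplained. In land surface models, concentrated watering can sustain wetter soil than equal water supplied continuously, so daily averaging need not remove the difference. An offset of 0.01 cm³/cm³ can alter retrieved irrigation by 20% or more, and totals for morning watering can be about 50% high with correlation intact. A sound meter could be condemned.

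Results differ among labs, and for this instrument and model the bias is only a suspicion. Settle it before blaming the meter.

1. Simulate the metered volume both uniformly and from 4 to 6 a.m., and compare mean moisture.
2. Vary the volume to find the moisture change per unit of water, and divide the gap by it.
3. Repeat the retrieval with the actual hours. An excess caused by scheduling should largely disappear.
4. Check model–radiometer offsets over unwatered turf before interpreting any remainder.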